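A long list of peptides crosslinked to RNA is easily mistaken for a complete one. Mass spectrometry software finds only the RNA remnants it is told to expect. After nuclease P1 digestion, one phosphate per nucleotide seems right, but the commonest remnant can carry two, possibly through breakdown of longer pieces, and goes unreported.

Searches for DNA sites bound by paired transcription factors have a similar gap. They usually demand two copies of the single protein's preferred sequence, although at tight spacing one partner may prefer other bases. In both fields, plentiful hits on the expected form disguise blindness to another.

**Exercise**

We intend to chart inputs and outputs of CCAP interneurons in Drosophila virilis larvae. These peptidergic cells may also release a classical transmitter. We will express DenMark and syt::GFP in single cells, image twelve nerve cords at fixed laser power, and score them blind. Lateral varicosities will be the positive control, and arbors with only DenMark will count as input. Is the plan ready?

**Solution**

Both the assay and its control depend on one way of recognising a varied target, so an unrecognised variety would vanish without the control failing. The reporter corresponds to the search settings, peptide-rich varicosities to the expected hits, and clear-vesicle synapses to the extra-phosphate remnant or altered DNA site. In D. melanogaster CCAP cells, syt::GFP probably follows dense-core vesicles for the most part. We should suspect the same here, which would turn mixed arbors into apparent dendrites.

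The plan needs amending. Unlike a computer search, it cannot be repaired by reanalysing the same data, because another label is required. Add nsyb::GFP animals and stain both groups for peptide. Score an arbor with DenMark and nsyb::GFP but no peptide as probably mixed. Examine disputed regions by serial-section immunogold electron microscopy, accepting clustered clear vesicles or a dense bar opposite a postsynaptic thickening. Wherever only syt::GFP has been tried, report its absence as "synaptic output unresolved".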